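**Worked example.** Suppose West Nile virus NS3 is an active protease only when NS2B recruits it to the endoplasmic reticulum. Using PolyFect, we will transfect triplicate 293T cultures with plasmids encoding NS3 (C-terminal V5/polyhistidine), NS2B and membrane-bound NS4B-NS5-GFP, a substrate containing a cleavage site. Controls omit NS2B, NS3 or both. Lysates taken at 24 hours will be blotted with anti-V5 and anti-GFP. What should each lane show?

If every control behaved and you still reached a wrong answer, the likeliest step would be reading NS2B dependence as proof of recruitment. NS2B both anchors NS3 and completes its substrate-binding site, so omitting it removes both functions, and whole-cell lysates cannot separate them. That limits the mechanistic claim, but it doesn't change the lanes predicted from your premise.

The omission controls also cannot show whether NS3 keeps its tag once activated. Self-cleavage within the helicase, or at the native dibasic C-terminus if the linker supplies a suitable small residue, could weaken the V5 band specifically when NS2B is present. Some processing is plausible, but it would have to be nearly complete to make NS3 seem absent, and the GFP blot would still report its activity.

Assuming full-length proteins, anti-GFP should show only the precursor, at roughly 160 kDa, with substrate alone, substrate plus NS2B, and substrate plus NS3. With all three plasmids, expect NS5-GFP at roughly 130 kDa, probably alongside residual precursor because cleavage and cotransfection are incomplete. A low-percentage gel will separate them, and the released NS4B is invisible to both antibodies. Anti-V5 should show NS3 at roughly 70 to 75 kDa in the two lanes receiving it, possibly weaker or with smaller fragments when NS2B is present, and nothing in the other two. This pattern shows that cleavage requires both NS3 and NS2B, while demonstrating recruitment itself would take fractionation or imaging.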